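A mixture of DMSO and polyethylene glycol, injected only to carry a poorly soluble drug, can itself lower bacterial counts and inflammation in infected mice. The solvent-only animals are already partly treated, so the drug's benefit over them shrinks. Any baseline that has received a substantial intervention can conceal an effect in this way.

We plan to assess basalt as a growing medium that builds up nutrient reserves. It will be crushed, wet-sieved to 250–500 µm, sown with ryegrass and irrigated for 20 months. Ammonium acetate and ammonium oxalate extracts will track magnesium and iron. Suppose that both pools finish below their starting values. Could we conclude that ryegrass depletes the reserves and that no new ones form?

The starting sample has also been treated, so match the parts:

- Dissolving the drug corresponds to crushing the rock, a preparation assumed to be harmless.
- The solvent's medicinal action corresponds to extra extractability, probably from fresh faces, microfractures and fines.
- The understated benefit corresponds to new reserves hidden by a high starting value.

The match has a limit. A solvent can be replaced, but the rock must be crushed, and its background fades during the run. The remedy is therefore to let the comparator fade too.

Neither conclusion would follow. Fresh basalt can yield more to both reagents than basalt weathered for 20 months, even after repeated rinsing. The difference equals new material minus lost initial extractability, and can be negative while products accumulate. Report both dates as acetate-extractable and oxalate-extractable pools. Add replicated unplanted columns, irrigated identically for 20 months, and judge the ryegrass's relative effect against those.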